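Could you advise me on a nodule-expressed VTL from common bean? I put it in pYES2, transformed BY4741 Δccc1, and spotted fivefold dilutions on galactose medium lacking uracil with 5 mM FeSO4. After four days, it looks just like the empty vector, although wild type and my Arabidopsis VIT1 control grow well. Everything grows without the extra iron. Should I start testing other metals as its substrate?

Stay with iron and switch strains first. BY4741 can miss VTL rescue that is visible in DY150, a W303 derivative, and a healthy VIT1 control does not exclude this.

Request DY150 Δccc1 with its parent, remake all your controls in that background, and repeat the same spotting. Count reproducible growth above the empty-vector mutant as rescue, even if it is partial. The evidence is narrow, so only this repeat will tell you whether your protein is affected. Until you have it, report no complementation in BY4741, inconclusive because background can matter.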